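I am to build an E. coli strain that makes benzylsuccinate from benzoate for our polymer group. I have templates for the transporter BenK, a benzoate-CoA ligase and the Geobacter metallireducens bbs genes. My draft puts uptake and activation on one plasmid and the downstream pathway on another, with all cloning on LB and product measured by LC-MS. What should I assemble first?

The little uptake and activation plasmid is tempting, but it would hold up everything. In E. coli on rich medium, benK and the ligase each clone separately, yet together they give no correct clones, even with no benzoate added. Probably leaky expression turns traces of benzoate into benzoyl-CoA that has nowhere to go, tying up free CoA.

A larger plasmid that also encodes enzymes to consume benzoyl-CoA can be built. So I need bbsABCD, encoding a thiolase and a dehydrogenase, in the very first assembly. The copy on my downstream plasmid will be absent while I clone this one, so I accept the duplication.

After sequencing, I still need to check both activities, because toxic constructs select for broken genes. I will assay benzoyl-CoA formation, then see whether added benzoate slows growth more than it does in a control lacking BenK.

Today I will remove every intermediate that carries only the pair from my maps and order primers to join benK, the ligase gene and bbsABCD in one step.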